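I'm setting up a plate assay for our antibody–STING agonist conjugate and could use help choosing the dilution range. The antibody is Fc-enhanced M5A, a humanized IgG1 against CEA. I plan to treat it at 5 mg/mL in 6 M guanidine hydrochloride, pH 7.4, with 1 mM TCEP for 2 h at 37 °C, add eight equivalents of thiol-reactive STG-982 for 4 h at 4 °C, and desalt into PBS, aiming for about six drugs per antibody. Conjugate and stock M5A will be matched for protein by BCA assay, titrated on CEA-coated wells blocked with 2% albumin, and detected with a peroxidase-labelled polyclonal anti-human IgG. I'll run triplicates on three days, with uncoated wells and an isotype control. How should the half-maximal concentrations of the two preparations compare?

The comparison depends on whether the antibody survives conjugation. Six molar guanidine unfolds IgG, and TCEP can then reach the normally buried disulfides within each domain, as well as those between chains. At about 33 µM antibody, with 16 disulfides each, 1 mM TCEP is enough to reduce them all. The drug will then cap cysteines needed for folding, and desalting into PBS will give mostly misfolded chains and aggregates, probably with visible precipitate.

Matching by BCA won't compensate, because it counts inactive protein too. Your polyclonal secondary may also detect sticky aggregates, so any signal at high concentrations needs comparing with the uncoated wells.

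Leave out the guanidine and reduce in PBS with EDTA, which opens only the interchain disulfides. That conjugate should bind within roughly twofold of stock, and threefold dilutions from 100 nM to about 1 pM should cover both.

As written, expect a normal curve for stock M5A and little or no specific binding from the conjugate, whose half-maximal concentration will be far higher or unmeasurable.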